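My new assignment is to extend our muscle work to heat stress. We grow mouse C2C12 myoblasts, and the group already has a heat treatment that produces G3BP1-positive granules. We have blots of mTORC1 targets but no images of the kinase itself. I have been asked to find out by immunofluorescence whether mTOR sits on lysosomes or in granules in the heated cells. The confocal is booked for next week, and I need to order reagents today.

The usual first move would be to buy the best-validated mTOR antibody and combine it with both compartment markers. But my purchase could then determine my answer. After arsenite, Cell Signaling 7C10 displays mTOR on lysosomes, whereas Santa Cruz sc-1549-R displays it in granules. Knockdown validation offers no protection against this, because a pool that never stained has no signal to lose.

So I will order both, after checking their suitability for mouse. Should sc-1549-R be unobtainable, I will screen antibodies recognizing different epitopes for granule staining in arsenite-treated cells.

I need unheated, heated and arsenite-treated myoblasts, all processed with paraformaldehyde and Triton. Two rabbit primaries mean two coverslips per group, one for 7C10 with LAMP1 and one for the granule antibody with G3BP1. If the marker hosts are compatible, both markers can go on each.

I will duplicate that layout for Raptor. Under arsenite it relocates to granules even though lysosomes keep their 7C10 signal, so I must not label every mTOR spot as mTORC1. If heated granules contain Raptor but seem to lack mTOR, my first suspect will be the antibody.

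My readout will be average intensity within a marker-defined region divided by average intensity in the cytoplasm around it. Each antibody gets compared with itself across treatments. I cannot combine them into percentages of cellular mTOR.

I also cannot assume that heat and myoblasts will reproduce the arsenite pattern. The antibody difference is qualitative, and epitope accessibility is just an untested explanation. Serum-starved HeLa cells exposed to 0.5 mM arsenite for an hour will be my benchmark, where I should usually find a lysosome cluster beside the nucleus and granules outside it. Last, I will silence mTOR to check for cross-reactivity, especially in granules, and deplete RagA and RagB to see whether lysosomal staining turns diffuse.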